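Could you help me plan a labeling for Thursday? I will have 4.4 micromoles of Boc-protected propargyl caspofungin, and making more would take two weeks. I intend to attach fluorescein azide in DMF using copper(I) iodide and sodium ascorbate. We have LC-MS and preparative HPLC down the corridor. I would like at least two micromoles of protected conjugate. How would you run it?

Put 2,2′-bipyridine in your first reaction. Covering the amines does not guarantee coupling: your alkyne can give no triazole with fluorescein azide under ligand-free conditions, yet about three quarters isolated yield with bipyridine. Results are not the same in every lab, so spend a small portion checking the benefit.

1. Divide the alkyne into 4.0 micromoles for the preparation and 0.4 micromoles for a comparison.

2. Dissolve the larger portion with 8.0 micromoles of fluorescein azide in DMF, aiming for a final volume of 500 microliters. This gives 8 mM alkyne.

3. Add 0.8 micromoles of copper(I) iodide, 0.8 micromoles of bipyridine and 1.6 micromoles of sodium ascorbate. These loadings are a reasonable estimate, as the exact amounts aren't established. They are too small to weigh comfortably, so dispense them from fresh stocks, mixing any suspension well.

4. At the same time, set up the smaller portion in 50 microliters with 0.8 micromoles of azide, 0.08 micromoles of copper iodide and 0.16 micromoles of ascorbate. Leave out the bipyridine and match everything else.

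5. Cap both vials, cover them with foil and stir at room temperature for four hours. It is unclear whether heating is necessary. If you prefer two hours at 60°C, heat both vials.

6. Analyze equally diluted samples by LC-MS at two hours and again at the end if you continue to four. Look for the conjugate's mass and the loss of alkyne. Fluorescence of the mixture won't tell you, since the unreacted dye also glows.

7. If conversion is better with bipyridine, keep it for later batches. That result would support the recipe without proving that the peptide sequesters copper. If both vials couple well, either procedure will serve.

A yield near three quarters would give you about three micromoles, comfortably above your target. Get the bipyridine before Thursday, and take the main reaction to HPLC once LC-MS shows good conversion.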